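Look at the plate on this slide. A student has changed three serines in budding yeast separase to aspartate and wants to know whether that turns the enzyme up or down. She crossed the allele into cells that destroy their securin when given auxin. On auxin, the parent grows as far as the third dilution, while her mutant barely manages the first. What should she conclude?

She needs two more rows before concluding anything: the parent with an extra wild-type ESP1 gene on a centromeric plasmid, and the parent with empty vector. You see, a degron can leave some securin, probably enough to switch separase on but too little to hold it back. If the added gene worsens growth on auxin, these cells already have too much activity. Her sicker mutant is then hyperactive, and a weaker allele should grow better. Any other outcome leaves that reading unsupported. Could she just delete securin? No, because changes in either direction can make the deletion sicker.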